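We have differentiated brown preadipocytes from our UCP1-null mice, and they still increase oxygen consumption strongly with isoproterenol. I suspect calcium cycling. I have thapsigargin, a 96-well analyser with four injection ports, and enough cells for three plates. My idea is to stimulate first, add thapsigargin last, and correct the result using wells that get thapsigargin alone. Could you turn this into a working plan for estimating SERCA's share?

Build the experiment around each well's untreated rate, and drop the thapsigargin-only subtraction. The drug can push resting respiration up without adding anything to stimulated respiration. Your correction would then remove oxygen consumption that the drug never contributed to the stimulated wells, and you would call the deficit inhibition. Adding the drug last does not avoid this.

Prepare medium with glucose and 2% fatty-acid-free albumin, and measure the baseline before any injection (B). Use port A for thapsigargin at 5 μM final, or vehicle, and read at six-minute intervals for roughly an hour to establish the post-drug rate (D). Next give 100 nM isoproterenol and keep reading until you have passed the peak (P). Use the third port for oligomycin, which shows whether the response is ATP-linked, and the fourth for antimycin A.

Look at the whole traces, then compare the groups for the drug's own effect (D − B), the total rise (P − B) and the final increment (P − D). Your estimate, from group means, is:

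Sensitive fraction = 1 − (P − B)thapsigargin / (P − B)vehicle.

You have a case for SERCA only if the total rise falls and you can rule out toxicity. A fall confined to the final increment means that the starting level moved.

Reserve parallel wells for FCCP, since cells at their respiratory limit could mask an effect. Compensation or binding of the drug to albumin could also preserve the peak, so test SERCA2 knockdown and chelation with 20 μM BAPTA-AM independently. Include combined ATGL and HSL inhibition as a positive control, and expect it to eliminate most of the response.

Be prepared for a SERCA share close to zero. The evidence is limited, but it favours lipid cycling in these cells. You can check by blocking DGAT1 or acyl-CoA synthetase, where you should expect to lose about half.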